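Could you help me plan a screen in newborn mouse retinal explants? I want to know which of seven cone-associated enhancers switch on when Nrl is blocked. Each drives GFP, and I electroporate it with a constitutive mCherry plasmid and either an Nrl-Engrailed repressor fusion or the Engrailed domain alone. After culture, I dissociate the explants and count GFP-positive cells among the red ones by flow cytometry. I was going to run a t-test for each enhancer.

A dominant-negative repressor fusion can raise even unrelated enhancer reporters about 2- to 4-fold over the repressor domain alone. Your t-tests could therefore pick up a general rise. An enhancerless plasmid can miss that rise because it may stay nearly silent under both effectors.

Add an enhancer from another retinal cell type, in your GFP backbone. Nrl must not specifically control the enhancer or that cell type, and the signal must be countable at harvest. Several such references are better than one.

Run every reporter with each effector, using about four biological replicates in each of two independent experiments. For each reporter, calculate F, the mean percentage of red cells expressing GFP with the fusion divided by the mean with Engrailed alone. Then calculate S = F(candidate) / F(reference).

Call a cone enhancer specifically upregulated only if it rises significantly and S clearly exceeds 1 both times. Report those that track the reference as indistinguishable from background. The size I quoted rests on narrow evidence, so let your own reference set the bar in mouse.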